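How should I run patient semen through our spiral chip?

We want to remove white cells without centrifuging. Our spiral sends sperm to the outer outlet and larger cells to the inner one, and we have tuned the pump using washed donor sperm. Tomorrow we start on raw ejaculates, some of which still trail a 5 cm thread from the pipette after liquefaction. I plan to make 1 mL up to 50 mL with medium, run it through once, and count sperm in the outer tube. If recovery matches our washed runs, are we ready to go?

Best answer: No, because sperm recovery can look normal while separation fails. With semen that stringy, even at 50-fold dilution, expect most leukocyte-sized particles to follow the sperm on the first pass. The likely explanation, still unconfirmed, is that gel-like material survives dilution, gathers at the inner wall, and pushes large particles outward. The first one or two passes seem to break up and discard it, so that later passes can purify.

1. Grade each liquefied sample by its thread. Up to 2 cm is low viscosity, 2-4 cm is intermediate, and over 4 cm is high. Expect trouble in both upper grades.
2. Keep your dilution. In test runs, add fluorescent 10-µm beads to represent leukocytes and 6-µm beads to trace sperm.
3. Leave the flow rate at your washed-cell setting.
4. Plan four passes, feeding the outer output back in and discarding the inner output each time. Do not give up over poor early removal.
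5. Count beads and sperm in the input and after every pass. Image the channel to confirm that the large beads return to the inner wall.
6. Stop when purity meets your target. If focusing never returns, dilute further or prewash.

Overall carryover is c1 × c2 × … × cn, where each c is the fraction of large beads retained in that pass. Measure each one, since projecting from the first would make a workable process look hopeless. Four passes can leave a few percent of the beads or less while keeping most sperm.

Volume roughly halves each time, so your 50 mL will finish near 3 mL. That must exceed your dead volume, which grows if you add parallel chips.

The evidence is limited and rests on beads in one channel design, so check with real leukocytes on yours. The chip does not select motile or viable sperm.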